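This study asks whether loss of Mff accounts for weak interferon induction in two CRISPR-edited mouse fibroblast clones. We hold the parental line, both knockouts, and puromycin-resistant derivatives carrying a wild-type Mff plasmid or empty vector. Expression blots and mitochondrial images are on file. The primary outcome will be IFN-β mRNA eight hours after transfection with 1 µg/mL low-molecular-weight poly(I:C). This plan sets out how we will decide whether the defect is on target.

The primary comparison will be between knockouts transiently given wild-type Mff and knockouts given equal empty vector, stimulated about 24 hours after lipofection. Each will have unstimulated controls. The selected derivatives will be secondary, because stable wild-type Mff can accumulate inhibitory phosphorylation at the AMPK site, serine 146, and give a false negative.

For every add-back we will calculate relative phosphorylation as (phosphorylated Mff / total Mff) divided by the same ratio in parental cells on the same blot. A failed rescue with a value clearly above one will be classed as inconclusive about off-target editing. The supporting evidence is narrow and supplies no cutoff, so we will judge elevation against variation among parental replicates.

The archived blots and images will not count as validation, since phosphorylated Mff is still detected and still drives fission.

We will call the defect on target if the transient add-back raises IFN-β above empty vector and restores punctate MAVS staining. Any further stable experiments will use S146A, compared with wild-type Mff, S146D and vector, and will make no claims of normal metabolic regulation.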